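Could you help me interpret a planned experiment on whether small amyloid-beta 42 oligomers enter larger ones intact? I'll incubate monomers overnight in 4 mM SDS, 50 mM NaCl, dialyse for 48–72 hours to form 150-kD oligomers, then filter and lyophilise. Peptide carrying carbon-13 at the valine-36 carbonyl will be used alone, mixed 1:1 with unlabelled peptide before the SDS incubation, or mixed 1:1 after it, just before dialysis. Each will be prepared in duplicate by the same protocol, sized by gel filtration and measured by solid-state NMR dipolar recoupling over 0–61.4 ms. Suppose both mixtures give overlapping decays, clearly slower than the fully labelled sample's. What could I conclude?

The comparison works because dipolar coupling falls with the cube of distance, so the decay mainly reports each label's nearest neighbours. If those were fixed during the SDS incubation and then preserved, late mixing would decay like the fully labelled sample, and only early mixing would slow it.

Could unlabelled peptide or preparation differences slow the decay regardless of neighbours? That would need a substantial change in structure or relaxation affecting both mixtures equally. The peptides are chemically equivalent, and agreeing duplicates and gel filtration profiles would make this unlikely. Natural-abundance carbonyls contribute more slowly decaying background in the mixtures, but that is calculable and should be subtracted.

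Contacts formed between intact small oligomers could also be diluted by late mixing. However, matching the early mixture would require nearly all the close valine-36 contacts to be of that kind, which is less likely if the small oligomers already contain paired C-terminal strands.

You could conclude that the valine-36 coupling is substantially intermolecular and that the final neighbours are not fixed by the overnight incubation. The likeliest reading is that the small oligomers exchange or rearrange strands instead of persisting as fixed building blocks. The data would not show whether this happens in SDS after mixing or during assembly as dialysis proceeds.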